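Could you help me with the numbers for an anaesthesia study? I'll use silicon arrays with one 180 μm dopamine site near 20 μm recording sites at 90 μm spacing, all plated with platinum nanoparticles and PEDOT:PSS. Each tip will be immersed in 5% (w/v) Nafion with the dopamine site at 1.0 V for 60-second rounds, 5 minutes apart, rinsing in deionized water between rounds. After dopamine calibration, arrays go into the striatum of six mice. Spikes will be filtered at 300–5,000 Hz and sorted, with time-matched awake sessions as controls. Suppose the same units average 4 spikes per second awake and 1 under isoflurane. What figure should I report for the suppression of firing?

The calculation compares each unit with itself, so the main question is whether spikes are detected equally well in both states.

One concern is that immersing the whole tip can leave Nafion on the recording sites, even though only the dopamine site is held at 1.0 V. Some coating is plausible, and it could raise impedance and noise. However, hydrated Nafion conducts small cations, rinsing limits the residue, and platinum nanoparticles with PEDOT:PSS give these sites a low starting impedance. More importantly, the same film is present during awake and anaesthetised recording. It might reduce the number of sortable units, but losing a constant fraction of a unit's spikes leaves the ratio unchanged. To create the observed fall, it would have to hide three quarters of the previously detectable spikes specifically under isoflurane, which a passive coating has no evident way of doing.

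A second possibility is that the tissue shifts at induction, shrinking waveforms below the detection threshold. This would matter for marginal units, but well-isolated units followed across both states are unlikely to lose anything like that proportion of their spikes. Stable waveforms and amplitudes clear of threshold would confirm this from the existing recordings. A large fall in striatal firing is also expected, because isoflurane reduces the cortical and thalamic drive on which these neurons depend.

The figure to report is (4 − 1)/4 × 100, or 75% suppression of mean firing rate, from 4 to 1 spikes per second. Equivalently, firing fell to 25% of its awake level. This should be stated with the isoflurane concentration and averaging window, alongside the change in the time-matched awake sessions. Provided those sessions are stable, no adjustment is needed, and none is needed for Nafion.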